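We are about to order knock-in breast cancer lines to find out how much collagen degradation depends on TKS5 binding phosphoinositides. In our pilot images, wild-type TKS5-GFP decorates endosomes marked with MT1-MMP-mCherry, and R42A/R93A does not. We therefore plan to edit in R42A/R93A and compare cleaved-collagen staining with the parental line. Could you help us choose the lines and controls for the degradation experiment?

Order R42A and R93A as separate lines, after checking each construct for lipid binding and MT1-MMP co-immunoprecipitation as both full-length protein and isolated PX domain. R42A abolishes detectable phosphoinositide binding while largely preserving MT1-MMP association and endosomal recruitment. R93A keeps most lipid binding but loses association and recruitment. With only the double mutant, you could blame lipids for a collagen defect caused by uncoupling TKS5 from the protease.

Make R42A versus identically handled wild-type clones your primary comparison. Use R93A to assess the association, which may be indirect, and keep the double mutant as a combined-loss control. Use several clones with comparable TKS5 and MT1-MMP levels.

Measure TKS5 intensity at both endosomes and invadopodia, since invadopodial targeting depends on another lipid and could also affect degradation. Evidence for the modest endosomal lipid contribution comes mainly from MT1-MMP overexpression, so check it at endogenous levels by imaging wild type during 15 minutes in 6 µM SAR405. The invadopodial pool should persist.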